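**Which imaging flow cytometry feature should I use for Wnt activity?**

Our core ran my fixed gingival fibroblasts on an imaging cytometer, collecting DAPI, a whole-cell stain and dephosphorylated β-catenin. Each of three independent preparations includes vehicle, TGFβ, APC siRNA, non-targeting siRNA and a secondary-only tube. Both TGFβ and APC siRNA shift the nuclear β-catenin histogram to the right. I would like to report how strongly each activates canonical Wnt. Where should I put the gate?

**Best answer**

Build a nuclear:cytoplasmic feature before you gate. TGFβ can increase β-catenin everywhere in fibroblasts, dephosphorylated pool included, while Wnt transcription stays off. An intensity gate would count those cells as responders.

1. For focused single cells, make a DAPI mask and a whole-cell-minus-nucleus mask.
2. Take the mean pixel intensity in each, since summed intensity depends on area.
3. Subtract each mask's secondary-only value. Leftover uniform background drags ratios towards one, particularly in dim events.
4. Divide corrected nucleus by corrected cytoplasm, event by event.
5. Compare each preparation's median with its own control, and report both compartment intensities too.

APC siRNA should lift nuclear intensity and the ratio together, showing what activation looks like on your instrument. If TGFβ brightens both compartments but leaves the ratio level or slightly lower, call that accumulation without nuclear enrichment.

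There is no established cutoff, and findings differ between laboratories. Test your interpretation by measuring AXIN2 in parallel cultures kept in the same serum.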